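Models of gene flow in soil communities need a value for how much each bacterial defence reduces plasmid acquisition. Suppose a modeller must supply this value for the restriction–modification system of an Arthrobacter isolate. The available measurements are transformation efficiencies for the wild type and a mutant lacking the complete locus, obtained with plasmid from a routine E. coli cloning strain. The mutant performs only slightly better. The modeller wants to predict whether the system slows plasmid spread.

First obtain a mutant lacking only endonuclease activity. With unprotected plasmid, its transformation efficiency divided by the wild type's gives the fold restriction the model needs. Complete deletion can understate this value, because removing the methyltransferase may switch on a nuclease that cuts methylated DNA.

Since the frequency of such exchanges is unknown, test the complete deletion directly. A substitute barrier predicts that self-derived plasmid transforms it much better than wild-type-derived plasmid, and that resupplying the methyltransferase improves entry of methylated plasmid alone. Until restriction is measured, leave the parameter undetermined.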